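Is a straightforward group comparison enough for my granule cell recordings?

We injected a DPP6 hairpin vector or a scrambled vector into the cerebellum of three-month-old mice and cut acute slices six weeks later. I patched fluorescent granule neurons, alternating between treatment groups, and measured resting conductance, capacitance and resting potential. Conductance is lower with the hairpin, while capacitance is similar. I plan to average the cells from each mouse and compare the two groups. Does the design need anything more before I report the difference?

Your planned comparison is fine. The timing concern with this kind of knockdown arises in cultures made from pups. At 8–10 days in vitro, those granule neurons are still developing their electrical properties, and the effect of losing DPP6 can be understated. Controls of the same age cannot reveal an effect that has yet to emerge, so people using such cultures should confirm maturity and record at about days 14–18.

Your mice were already three months old at injection. Their granule neurons had matured in the animal, and cutting an acute slice does not restart that development. They also had six weeks of hairpin expression. You have no culture plateau to wait for and no need to add an age series.

Calculate each cell's conductance as ΔI/ΔV near rest, average within each mouse, and compare groups with the mouse as the unit of replication. Give the difference and its confidence interval, with capacitance and resting potential alongside. Apply your usual recording quality criteria to both groups, and support the attribution to DPP6 with a knockdown check and a rescue or second hairpin.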